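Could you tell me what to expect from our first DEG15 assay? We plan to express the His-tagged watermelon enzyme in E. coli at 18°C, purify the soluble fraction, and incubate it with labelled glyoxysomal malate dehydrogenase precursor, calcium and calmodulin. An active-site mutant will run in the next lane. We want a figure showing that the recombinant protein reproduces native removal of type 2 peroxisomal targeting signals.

Your figure would infer an enzyme's selectivity from where it cuts one protein. But the position of a cut can be dictated by the substrate: when one spot is especially vulnerable, quite different enzymes all leave the same product.

Your precursor happens to have such a spot at the end of its presequence, where even an unrelated cysteine endopeptidase cuts correctly. So I expect a convincing mature band with the wild type, none with the mutant, and cleavage even if you leave out calcium. You would get all of that from DEG15 working merely as a general protease. The mutant establishes whose activity it is, but leaves specificity open.

That result would not demonstrate native processing. For your claim, you need both thiolase and glyoxysomal citrate synthase precursors converted to discrete mature products, with none in the mutant or buffer lanes. Use enzyme purified that day, 10 µL to 10 µL of substrate, at 30°C for three hours and overnight. Set 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA, and include plant-derived dimer if you can, since these conditions aren't proven to support native activity. The evidence comes from just one bacterial system, but I would expect that your soluble enzyme may process neither precursor, even with the cofactors. If only malate dehydrogenase is cut, fail the batch.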